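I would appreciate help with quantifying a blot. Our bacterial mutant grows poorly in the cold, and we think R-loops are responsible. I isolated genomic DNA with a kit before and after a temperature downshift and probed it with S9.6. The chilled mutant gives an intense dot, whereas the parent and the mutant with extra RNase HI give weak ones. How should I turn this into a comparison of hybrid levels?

Most people would subtract the parent's dot as background and cite the RNase HI strain as proof of specificity. Neither step is safe. The antibody binds duplex RNA only about five to six times more weakly than hybrids, and a kit's RNase A can leave plenty behind. This material can track your phenotype, rescue included, possibly because R-loops lead to truncated, folded transcripts. That explanation is unproven, but you can measure the contamination yourself.

For each strain at each temperature, set up three 300 ng portions in RNase III buffer. Leave one without enzyme, add 2 units of RNase III to another, and add the same RNase III plus RNase H to the last. Hold them at 37°C for three hours. After phenol/chloroform extraction and ethanol precipitation, load half of each onto a single membrane.

Your measure is **hybrid = RNase III dot − double-digest dot**. The second term should approach zero, so strengthen the digestion if it does not. The drop from the untreated portion to the RNase III portion estimates the RNA contribution. Even if that drop is large, real hybrid accumulation may remain.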